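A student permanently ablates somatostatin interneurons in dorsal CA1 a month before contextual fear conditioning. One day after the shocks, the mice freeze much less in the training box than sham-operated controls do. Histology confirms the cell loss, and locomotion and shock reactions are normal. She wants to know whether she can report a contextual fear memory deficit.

**When can manipulating these cells hide a memory?**

Temporary silencing during shocks can make recall depend on silencing them again. Labs' results vary, so check such cases with off-on-off tests in training and novel contexts.

**Does that apply here?**

No. The cells were absent during both training and testing, so there is no missing training state to restore.

**How should she proceed?**

She should compare percent freezing between groups as usual and report the deficit. As with any permanent lesion, the affected stage of memory remains open.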